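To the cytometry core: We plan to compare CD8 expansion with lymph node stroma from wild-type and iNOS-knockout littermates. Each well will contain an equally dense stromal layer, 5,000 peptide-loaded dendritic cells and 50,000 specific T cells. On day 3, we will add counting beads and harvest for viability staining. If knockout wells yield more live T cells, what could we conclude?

Reply: Uneven losses during staining are the usual concern, but your beads allow for those.

You are also attributing a final count to one effect of a deletion, and deletions often break several things together. A mutation that stops the viral protein Rev from self-associating, for instance, also misplaces it in the cell, so failed RNA export gets blamed on the wrong defect. With iNOS, irradiated knockout hosts can fail to trap lymphocytes in their nodes, unlike intact knockouts. That can reverse the apparent effect on expansion, which is why chimeras need uninfected and unirradiated comparisons.

For that error to arise, though, cells must arrive from the circulation. Yours arrive by pipette, in equal numbers. Run the assay as planned, and take a higher yield as evidence that stromal iNOS restrains net T cell expansion under these culture conditions.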